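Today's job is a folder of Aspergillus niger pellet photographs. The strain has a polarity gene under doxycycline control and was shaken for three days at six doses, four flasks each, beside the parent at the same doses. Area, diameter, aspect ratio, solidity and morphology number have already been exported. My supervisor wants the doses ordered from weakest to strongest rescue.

I could sort by morphology number, but it approximates (solidity/aspect ratio)^1.5. If healthy surface hyphae come back patchily, falling solidity can offset improving aspect ratio, leaving the score level through real recovery.

I'll therefore graph each measurement separately and order doses by how closely diameter, aspect ratio and the pelleted share of fungal area approach the matched parent, treating flasks as replicates. Should solidity move away from the parent, I'll examine those edges for new growth, damage or tracing errors before calling it deterioration. It enters my ranking only if the pictures show it following recovery.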